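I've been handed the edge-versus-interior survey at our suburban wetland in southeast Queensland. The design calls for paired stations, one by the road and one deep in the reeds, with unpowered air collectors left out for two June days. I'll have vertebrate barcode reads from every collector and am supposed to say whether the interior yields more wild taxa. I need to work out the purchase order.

My first instinct is that any collector will do if both zones get the same one. But consistency won't recover animals I never detect, and I could end up comparing two half-empty lists. Small paraffin gauzes, even with their best kit, Zymo Quick-DNA, return about half the taxa of larger, differently mounted dry cotton with DNeasy Blood & Tissue. I can't pin that on the coating, since area or mounting could explain it.

I also can't buy cotton and economise on extraction, because with Zymo hardly any benefit survives.

Richness is still climbing at twelve collectors, so I'll set sixteen per zone. Each will be a sterile 7.5 × 7.5 cm square on a steel ring, extracted whole. Every extract gets one amplification with Mamm02 and human blocker and another with V12S-U. Dropping either would cost roughly a third of the taxa.

The advantage is known for this season, exposure and kind of wetland, so I expect it here, and a few paraffin gauzes alongside will let me check locally. I'm ordering cotton and Blood & Tissue for thirty-two collectors, plus blanks.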